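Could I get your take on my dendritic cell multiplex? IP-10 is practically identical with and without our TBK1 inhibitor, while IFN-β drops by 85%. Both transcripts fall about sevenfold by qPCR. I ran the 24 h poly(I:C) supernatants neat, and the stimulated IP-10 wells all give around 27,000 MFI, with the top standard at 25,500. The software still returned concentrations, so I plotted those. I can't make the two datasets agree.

Your IP-10 assay is almost certainly saturated. At 27,000 MFI, the stimulated wells are above the top standard and probably on the plateau, where very different concentrations give the same signal. The software's values are extrapolations, so drop them from the plot and mark those samples as above range. A sevenfold drop could easily be hidden there.

Your other results already agree, since an 85% fall in IFN-β is about sevenfold, just like the transcripts.

I'd rerun the stored supernatants this way:

- Pilot one vehicle and one inhibitor sample at 1:10, 1:100 and 1:1,000. Dendritic cells given poly(I:C) can make tens of ng/ml of IP-10 or more.
- Dilute in the same matrix as the standards, and choose a dilution that puts readings in the middle of the curve. Two dilutions should agree within about 20% after correction.
- Keep the neat IFN-β results, provided they were within range, because heavy dilution will probably lose that signal. Check the other analytes for the same ceiling.
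- Leave unstimulated controls neat or lightly diluted, and aliquot the samples on first thaw.

If IP-10 is all you need to repeat, a single-analyte ELISA on diluted samples is usually cheaper than another multiplex plate. Rereading the old plate at lower gain won't help if the beads themselves are saturated.

I'd expect a clear difference after dilution, though not necessarily sevenfold. Protein at 24 h reflects everything secreted since stimulation, while qPCR is a snapshot, and the remaining IFN-β can still drive IP-10 through IFNAR. If the in-range values really are the same, collect matched RNA and supernatant at 4, 8 and 24 h to see whether IP-10 catches up over time. That is also the experiment to run if you have no supernatant left.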